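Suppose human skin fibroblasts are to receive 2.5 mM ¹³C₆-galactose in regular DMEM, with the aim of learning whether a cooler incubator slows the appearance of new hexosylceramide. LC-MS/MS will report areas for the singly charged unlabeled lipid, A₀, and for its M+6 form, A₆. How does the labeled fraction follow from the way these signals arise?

Hexosylceramide contains just one hexose. Reading only M+6 undercounts lactosylceramide and GM3 in these cells because they have two hexoses, and most of their labeled molecules land at M+12. Here there is no second sugar to label.

The lone hexose is either unlabeled, contributing to A₀, or carries six ¹³C atoms, moving the precursor up by 6.02 and contributing to A₆. The pool is therefore proportional to A₀ + A₆. Keep the two planned channels, and compare temperatures using labeled fraction = A₆ / (A₀ + A₆).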